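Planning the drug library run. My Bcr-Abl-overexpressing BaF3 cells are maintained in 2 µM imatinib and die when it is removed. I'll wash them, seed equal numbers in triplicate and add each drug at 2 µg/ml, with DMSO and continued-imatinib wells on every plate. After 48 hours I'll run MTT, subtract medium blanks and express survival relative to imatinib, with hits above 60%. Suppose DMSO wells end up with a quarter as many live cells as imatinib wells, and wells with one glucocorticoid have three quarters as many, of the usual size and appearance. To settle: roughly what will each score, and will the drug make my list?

I picture one of these cells during the wash. Imatinib has been restraining its excess Bcr-Abl, and as the drug diffuses out, the kinase resumes signalling. Over the following hours the cell takes up more glucose, runs its metabolism harder and becomes stressed. A brief wait during plating matters little against a death that unfolds over a day or two, and a reference cell is soon restrained again. A cell given glucocorticoid has time to change its transcription before that stress becomes lethal.

At 48 hours, I ask each survivor to reduce MTT, so I wonder whether the steroid could simply make it produce more formazan and appear protected. For a well with DMSO-like survival to reach 60%, each cell would need about 2.4 times the reference activity. But the steroid wells actually contain three times as many live cells as the DMSO wells, so dye chemistry is not needed to explain their advantage. A glucocorticoid is also not an appreciable direct reductant of MTT at a few micromolar.

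Could the steroid instead quieten the cell enough to hide the rescue? Its signal would have to fall by a fifth to bring 75% down to the cutoff. Glucocorticoids can restrain glucose metabolism, but this cell has lost its imatinib, which pushes the other way, and its normal size and appearance give me no reason to expect a net deficit that large. The stressed DMSO survivors are likelier to depart from the reference, perhaps being enlarged and overactive, which would raise the background somewhat without lowering the drug's score.

I expect roughly 25% for DMSO, possibly somewhat higher, and roughly 75% for the glucocorticoid, with imatinib set at 100%. The drug should clear the 60% threshold and make the list, reflecting a real increase in live cells.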